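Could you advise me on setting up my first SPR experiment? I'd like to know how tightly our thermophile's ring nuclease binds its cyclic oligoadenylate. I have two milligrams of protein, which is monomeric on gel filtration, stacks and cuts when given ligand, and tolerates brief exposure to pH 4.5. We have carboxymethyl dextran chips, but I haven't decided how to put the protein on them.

Start from what the detector can distinguish. It sees mass leave, without identifying what left. Any such indiscriminate total gives too high a figure for the one component you have in mind. People who weigh out arginine-rich histone as "H3" learn this when the powder proves to be largely other histones.

You have intact ligand in mind, but your total could include fragments. If the monomers are fixed close together, they will probably stack and cleave, and the loosely held products will make dissociation seem rapid. You might then call a tight binder mediocre. The error can be around fiftyfold, although that size rests on a single enzyme, and stacking offers no evident tightening to offset it.

Amine coupling is fine, provided that you find out how sparse it needs to be. Begin at 1 µM protein and halve the concentration five times to make six surfaces. Check that each should give a readable signal, using Rmax = immobilised RU × ligand mass/protein mass. Measure your ligand and a non-cleavable analogue on all six. Your answer is the native KD once it has levelled out at low density, and the analogue should give about that value throughout.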